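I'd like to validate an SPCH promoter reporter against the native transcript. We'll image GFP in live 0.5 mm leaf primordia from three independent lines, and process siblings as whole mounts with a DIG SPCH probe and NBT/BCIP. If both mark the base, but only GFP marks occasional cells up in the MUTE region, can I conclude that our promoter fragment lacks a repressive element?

That inference assumes your reference sees everything. Whenever a standard detects less than the tool being tested, the tool's extra true positives get scored as errors.

Your standard is colorimetric hybridization, which can miss solitary SPCH cells outside the strong basal zone, probably because it isn't sensitive enough. It can thus understate exactly the overlap with MUTE that your reporter would suggest. The GFP might be ectopic, or merely persistent, but you could also be discarding a faithful construct.

Judge it against a tyramide-amplified fluorescent map. Keep the DIG probe, detect it with peroxidase and fluorescent tyramide in non-transgenic siblings, and clear for two days in ClearSee with 1% Calcofluor White. Search confocal stacks for clustered dots within distal cells, confirming in orthogonal views that they are epidermal. Compare their range with the reporter's before recloning anything.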